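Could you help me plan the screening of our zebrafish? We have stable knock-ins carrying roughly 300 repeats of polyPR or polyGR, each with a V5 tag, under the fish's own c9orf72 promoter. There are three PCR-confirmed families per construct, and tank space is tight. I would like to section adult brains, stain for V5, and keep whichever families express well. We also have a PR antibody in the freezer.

Choose families by RNA and lysate measurements, or you may discard good polyPR fish. At endogenous levels, long polyPR can be missed by both your antibodies while identically tagged polyGR stains clearly. The evidence is limited and comes from mice, so check it in your fish.

1. Run quantitative RT-PCR from a shared upstream exon junction into V5, avoiding the repeat. Calculate 2^(−ΔΔCt) against a housekeeping gene and one reference family.

2. Homogenize unfixed brains in RIPA with 2% SDS, sonicate, and clear at 13,000g for 20 minutes at room temperature.

3. Assay the supernatants with a sensitive sandwich immunoassay for each repeat, including wild-type fish and the other construct as controls. Rank families only within a construct.

4. Trial both stains, with polyGR brain controlling for V5 and, ideally, known aggregates controlling for PR. Two blank stains may simply share a shortage of accessible epitope.

Keep lysate-positive families even if their sections look like wild type, and record localization as unknown. Before dropping a lysate-negative family, verify assay sensitivity and repeat length.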